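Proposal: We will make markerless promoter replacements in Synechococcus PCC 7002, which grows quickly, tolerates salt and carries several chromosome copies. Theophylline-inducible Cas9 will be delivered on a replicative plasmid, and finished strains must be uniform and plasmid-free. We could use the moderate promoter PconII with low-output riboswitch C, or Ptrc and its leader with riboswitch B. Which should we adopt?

Review: Both options must hold a dangerous activity down and later release enough to treat every copy of a target. Reducing overall output can sacrifice the second requirement without securing the first, because low output and low leak relative to that output are separate properties.

In Synechocystis PCC 6803, PconII designs edit poorly, probably because too little Cas9 is induced for its many chromosomes, and C leaks despite its weakness. I suspect that your first option would likewise leave unedited or mixed colonies, though the ranking may differ in your host.

Start with the second, pairing a strong promoter with a tight switch, and retain the Ptrc 5′ UTR and the constant region ahead of B. Before committing, compare both at one locus, alongside a control without Cas9 expression. Count uninduced transformants, then plate with and without theophylline, beginning at 0.25 mM. Among designs that transform well, choose by the fraction surviving multiplied by the fraction of survivors fully edited. For curing, PnrsB driving LVA-tagged MazF works in Synechocystis, but relies on that organism's chromosomal nickel regulators. Confirm that it responds in your strain, and supply the regulators if needed.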